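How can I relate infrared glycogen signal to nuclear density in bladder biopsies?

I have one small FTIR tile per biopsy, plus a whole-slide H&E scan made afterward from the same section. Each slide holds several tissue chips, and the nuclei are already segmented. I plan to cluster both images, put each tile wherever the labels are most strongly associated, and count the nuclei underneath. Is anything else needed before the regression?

Change the placement score, or you may count nuclei from the wrong chip. Association measures such as mutual information (MI) happily accept urothelium sitting on glass. Partly empty windows can thus outrank the real site, even with glass as a separate class.

Mark background in both images first. Threshold integrated FTIR absorbance before scattering correction, which hides empty pixels. For H&E, subtract the glass color in optical density and flag what is nearly white. Equalize pixel sizes, then apply k-means to the rest, trying eight spectral and ten color clusters.

At each offset, calculate MI over all labels, background included, and maximize restricted mutual information:

RMI = MI + m·log₂(1−α) + b·log₂(1 + αm/b).

MI is in bits, b is the share of pixels that both images call background, and m is the share that only one does. Use α = 0.25, omitting the last term if b = 0. Tissue on glass now costs something, while tissue clusters still pair freely.

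Run your regression once internal structures line up, m is small, and the tiles stay put under different α values and cluster counts.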